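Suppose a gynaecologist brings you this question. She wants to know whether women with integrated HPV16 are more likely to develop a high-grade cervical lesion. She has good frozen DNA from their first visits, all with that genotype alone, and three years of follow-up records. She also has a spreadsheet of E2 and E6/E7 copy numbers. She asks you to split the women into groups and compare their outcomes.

First, remeasure the samples with amplicons that cover everything from E1 through L1. You want five, each 1–2 kb, across E1, E2, E4/E5, L2 and L1, with hardly any gaps.

Why go back to the bench? Because PCR notices damage only within the piece it copies. Her E2 assay could put about one in four women with integration into the episomal group. That would tend to blur any real difference in risk, and recruiting more women would not correct the labels.

So quantify each piece separately, with a type-specific probe, a long extension and its own efficiency-checked standard curve. Divide by a similarly sized E6/E7 reference and take the minimum. Above 0.9, presume episomal. Below 0.1, call it integrated, and in between, mixed. Check those provisional limits with intact controls, and sequence some junctions, because tandem integrants and deleted episomes can mislead you.

Now compare outcomes. Then repeat the comparison without the high-load samples, where episomes hide integrants. And remind her that a woman with a negative result can still have precancer.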